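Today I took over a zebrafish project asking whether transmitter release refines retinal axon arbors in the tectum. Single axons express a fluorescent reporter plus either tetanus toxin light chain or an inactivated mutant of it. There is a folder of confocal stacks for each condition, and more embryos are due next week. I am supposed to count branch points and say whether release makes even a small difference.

A quick comparison of the folders could lead me to write "no effect" when both constructs had altered the axons. In flies, the inactivated control IMPTNT-V can shift branching slightly and may not be completely dead. That rests on little evidence, and I do not know whether our fish construct behaves likewise. Nothing in these folders can tell me.

Next week's clutches must therefore be split three ways, with some siblings receiving only the reporter under the same promoter. I will image them all at one age and check that labeling is comparably bright.

From the mean terminal branch counts, R for reporter alone, I for the mutant and T for active toxin, I will report T − R, I − R and T − I with confidence intervals. If the interval for I − R is narrow enough around zero to exclude a relevant shift, the mutant is a fair baseline. If the mutant sits partway toward the toxin, T − I misses that part of the total change. I cannot import a correction from flies, so the reporter-only fish are my priority.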